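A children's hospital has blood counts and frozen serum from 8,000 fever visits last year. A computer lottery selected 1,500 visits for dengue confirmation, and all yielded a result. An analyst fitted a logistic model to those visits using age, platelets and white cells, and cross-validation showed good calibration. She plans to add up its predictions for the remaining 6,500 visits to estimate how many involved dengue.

**Question 1. When would adding up predictions mislead?**

It misleads in a population with a different prevalence, because predictions lean towards the training rate. Score-only corrections can also fail there, mistaking other patient differences for prevalence, so confirmed local diagnoses are needed.

**Question 2. Does that concern apply here?**

It does not. The lottery made the tested and untested visits random portions of one population.

**Question 3. How should she proceed?**

She should sum the 6,500 unadjusted probabilities as planned and report the expected count with its sampling uncertainty.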